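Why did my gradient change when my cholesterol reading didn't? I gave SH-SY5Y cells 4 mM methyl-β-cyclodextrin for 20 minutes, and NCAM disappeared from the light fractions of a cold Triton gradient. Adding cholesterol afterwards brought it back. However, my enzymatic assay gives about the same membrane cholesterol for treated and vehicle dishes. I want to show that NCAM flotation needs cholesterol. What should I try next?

Most people would raise the dose until cholesterol drops. Hold off, because your treatment may already be removing phosphatidylcholine and sphingolipids, with added cholesterol making up for their absence. Labs disagree on this, so test your own cells.

Keep the dose and quantify all three classes in vehicle, treated, add-back and time-matched recovery membranes. Normalize to protein and calculate each loss as 1 − treated/vehicle. If other lipids drop, describe flotation as cyclodextrin-sensitive and restored by cholesterol loading. Then reduce cholesterol synthesis and see whether NCAM moves again.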